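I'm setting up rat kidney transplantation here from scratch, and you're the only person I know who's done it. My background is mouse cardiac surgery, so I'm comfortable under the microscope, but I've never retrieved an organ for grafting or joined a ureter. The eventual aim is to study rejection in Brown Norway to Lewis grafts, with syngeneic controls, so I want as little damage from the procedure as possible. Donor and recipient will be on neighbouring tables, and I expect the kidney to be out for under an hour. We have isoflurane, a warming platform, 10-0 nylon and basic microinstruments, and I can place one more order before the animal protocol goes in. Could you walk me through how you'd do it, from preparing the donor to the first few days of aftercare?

I'd transplant the left kidney end-to-side, flushed with HTK or UW at 4 °C. Cold saline can injure a rat kidney even over half an hour, probably through cell swelling. How much this matters in grafts is uncertain, so check early creatinine and histology in your syngeneic animals. Order the solution, heparin, microvascular clamps, 24G cannulas, fine ureteric stent tubing and a rectal probe.

1. Use 250 to 300 g males at 37 °C, with isoflurane at 1.5 to 2% and buprenorphine at 0.03 mg/kg. Expose the recipient's vessels first.
2. Mobilise the donor kidney, preserving the periureteric fat and its blood supply. Give 200 IU heparin intravenously.
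3. Clamp the aorta above the renal artery, vent the cava, and gently flush 3 to 5 mL from below until evenly pale.
4. Take aortic and caval patches and store in the same solution on ice.
5. Sew to the infrarenal aorta and cava with 10-0, aiming for under 30 minutes with the graft in cold gauze. Release the vein first.
6. Join the ureter over a short stent without tension. A bladder patch is a good alternative if strictures recur.
7. Remove both native kidneys so creatinine reflects the graft, or delay the right nephrectomy a few days while learning.
8. Give 5 mL warm saline subcutaneously, continue analgesia for 72 hours and avoid NSAIDs. Check weight and urine daily, and creatinine on days 1, 3 and 7.

Include practice animals and humane endpoints in the protocol, and master Lewis to Lewis first, because untreated allografts usually fail within one to two weeks.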